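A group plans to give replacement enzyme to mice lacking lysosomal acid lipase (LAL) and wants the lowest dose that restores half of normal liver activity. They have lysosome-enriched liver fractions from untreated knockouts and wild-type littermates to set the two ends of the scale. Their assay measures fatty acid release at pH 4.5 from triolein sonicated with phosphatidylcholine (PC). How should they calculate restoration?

Add negatively charged phospholipid before setting the scale: emulsify 300 µM triolein with 45 µM PC/phosphatidylinositol (3:1 molar).

Write the wild-type rate as W = aL + R, where L is full LAL activity, a is the fraction the emulsion supports, and R comes from other acid lipases. If R is unchanged, knockouts give K = R. Restoration for a treated rate T is (T − K)/(W − K), whose denominator equals aL. PC alone shrinks a, and any compensation in knockouts can erase the remaining gap. Confirm clear separation with the new emulsion before comparing doses.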